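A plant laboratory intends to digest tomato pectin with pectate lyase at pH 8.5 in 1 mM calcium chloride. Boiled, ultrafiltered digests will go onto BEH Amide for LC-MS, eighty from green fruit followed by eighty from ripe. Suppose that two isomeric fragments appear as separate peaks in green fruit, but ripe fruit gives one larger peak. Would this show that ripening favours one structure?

The two groups meet the column at different stages of its exposure to digestion buffer. If something carried over from a reaction gradually changes a separator, samples run late will differ from those run early, whatever their origin.

The candidate here is calcium, which stays dissolved through boiling and filtration. With glycosaminoglycan digests, it is thought to cause a swift decline in BEH Amide performance. The evidence is slight and does not cover pectin, but two merged isomers would give exactly this single, larger peak. The laboratory might credit ripening with a change in its column. Reinjecting an early green sample at the end would settle it, since its pair should also merge if the column is at fault.

As a precaution, follow digestion with excess EDTA to guard the column, even though boiling will stop the lyase. Start at 2.5 mM final, and confirm that this exceeds the calcium and magnesium from buffer and fruit combined. Then alternate green and ripe samples, checking with a repeated green digest that the pair remains resolved.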